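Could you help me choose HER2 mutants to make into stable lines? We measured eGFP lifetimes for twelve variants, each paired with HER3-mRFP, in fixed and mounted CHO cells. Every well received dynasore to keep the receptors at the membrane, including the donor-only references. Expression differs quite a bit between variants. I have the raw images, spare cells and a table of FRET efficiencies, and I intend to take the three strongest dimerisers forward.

Hold off on choosing, because your table may rank the dimmest variants highest. Dynasore is a broad emitter that can stay in the mountant despite fixation, detergent, borohydride and rinses. Its fast decay can cut the apparent eGFP lifetime by more than half, which reads as strong dimerisation. Weak expressers suffer most, so drug-treated references do not cancel the error.

Start by looking between cells in the unmasked green and red images. Then mount empty wells, untransfected cells and donor-only cells, with and without drug, reproducing your original processing, delay and settings. You need these because persistence is poorly characterised across protocols.

For each variant, divide the counts that dynasore adds to untransfected cells by that variant's total counts to get f. The spurious efficiency against a clean donor is about f(1 − τdrug/τD). Thus 15% of photons at 0.7 ns fakes 10% FRET for a 2.0 ns donor.

Next, excite eGFP with polarised light. Shorter lifetimes accompanied by higher acceptor anisotropy suggest an artefact, since transfer lowers both.

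Keep the ranking only if the bias is far smaller than the gaps between variants. Otherwise, repeat with dynamin knockdown before making any lines.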